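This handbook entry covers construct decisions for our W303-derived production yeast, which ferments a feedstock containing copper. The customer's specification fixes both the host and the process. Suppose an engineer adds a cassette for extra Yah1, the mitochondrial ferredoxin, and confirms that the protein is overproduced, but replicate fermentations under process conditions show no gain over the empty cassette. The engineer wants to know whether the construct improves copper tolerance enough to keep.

1. Judge the construct in the production host under process conditions. That is where it has to earn its place, so the engineer's comparison answers the question.

2. Check what the negative will be used for. It would mislead if it were used to exclude ferredoxin as a target of copper. Extra Yah1 protects Hap1-defective BY4741 but gives no detectable protection in W303, even though weakening ferredoxin sensitizes W303. Identifying a target therefore calls for another background and a partial loss-of-function allele. Here the host is fixed and only its performance is at issue, so neither experiment would change the decision.

3. Review the ordinary controls. Confirmed overproduction excludes a silent cassette, the empty cassette provides the baseline, and replication shows whether a worthwhile gain would have been seen.

4. Record the conclusion as "no benefit in the production strain under process conditions," so that later readers know which question was answered.

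5. Drop the Yah1 construct and give the fermenter time to the next candidate.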